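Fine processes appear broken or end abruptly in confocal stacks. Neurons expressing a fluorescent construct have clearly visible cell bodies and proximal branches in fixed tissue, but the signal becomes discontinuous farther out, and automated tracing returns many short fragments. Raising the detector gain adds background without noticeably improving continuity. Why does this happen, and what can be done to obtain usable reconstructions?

Most likely, the thin processes hold too little fluorescent protein to rise above background. They have a tiny fraction of the soma's volume, and fixation dims the signal further. Gain amplifies signal and noise together, so it cannot close the gaps.

I'd first immunostain for the fluorescent protein. Try anti-GFP or anti-RFP, as appropriate, at 1:500 to 1:1000 with 0.3% Triton for two days at 4°C, followed by an Alexa 647 secondary to avoid most autofluorescence. Compare with an adjacent unstained section.

If gaps remain, their appearance points to the cause:

- Faint, grainy stretches suggest too few photons or coarse sampling. Use a 1.3 to 1.4 NA objective, roughly 100 nm pixels, 0.3 µm steps and a pinhole of 1 to 1.5 Airy units. Average two to four scans and let the soma saturate, imaging it separately.
- Fading with depth suggests refractive index mismatch, so match the mountant to the objective or clear the tissue. If only the middle is dim, extend antibody incubation.
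- Abrupt endings at the section surface are cut branches. Align serial sections or use cleared slices of 200 to 500 µm.
- Swollen beads separated by gaps suggest tissue damage, although axonal boutons are normal. Perfuse promptly with fresh 4% PFA, and cryoprotect fully before freezing.

If you can follow a process by eye but the software cannot, the tracing settings are at fault. Subtract background, apply a tubeness filter and use semi-automated tracing in Fiji's SNT. Check a few cells manually before allowing automatic gap bridging, which readily joins neighboring neurons.

Should staining still be insufficient, check the construct. A receptor fusion such as hM4Di-mCherry may be too scarce in some axons to detect, so trace with an unfused reporter. If yours is already unfused, switch to a membrane-targeted reporter, which favors thin processes. In vivo, combining highly diluted Cre virus with a high-titer Cre-dependent reporter for four to six weeks gives sparse, bright cells that are much easier to reconstruct.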